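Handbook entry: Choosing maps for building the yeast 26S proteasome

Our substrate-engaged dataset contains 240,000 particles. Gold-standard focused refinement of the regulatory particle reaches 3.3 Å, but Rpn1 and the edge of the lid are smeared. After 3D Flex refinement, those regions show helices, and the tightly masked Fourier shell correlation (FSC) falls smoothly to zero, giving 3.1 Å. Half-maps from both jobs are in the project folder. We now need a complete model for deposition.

Most people would accept the clean masked curve and refine everything against the 3D Flex map. However, its half-maps share one deformation model, which may put matching noise into both. If that noise lies mainly in the solvent, a tight mask removes the evidence.

1. Keep the focused refinement as a control, because it uses the same particles without the shared deformations.

2. Calculate each reconstruction's FSC from unfiltered half-maps, first with no mask and then with the same tight mask. In each shell, FSC = Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²), where F₁ and F₂ are the half-map Fourier coefficients. Noise substitution cannot replace this step, since it addresses correlation caused by masking.

3. Read the unmasked curves all the way to Nyquist. This is the deciding step. They should fall earlier than the masked curves and stay near zero. A plateau, bump or rise unique to 3D Flex suggests overfitting, so record where it begins. If both show it, look for a shared cause, such as duplicate particles.

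4. Compare density and local resolution separately for the ATPase ring, Rpn1 and the lid, because gains can be local.

5. If the unmasked curve is clean and the density improves, refine against the flexible map to its local resolution.

6. If the curve is suspect, distrust detail at or finer than the onset. Use the flexible map only for mobile regions resolved at clearly coarser resolution, low-pass filtered to their local resolution or slightly coarser. Fit known structures with distance restraints, without interpreting side chains. Then refine the complete model against the focused map, keeping reference restraints so that weakly resolved subunits hold their shape.

7. Confirm that helices match the filtered density, and calculate the model-map FSC against the focused map. Report both half-map curves and which map supported each region, since even a clean curve does not prove a map unbiased.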